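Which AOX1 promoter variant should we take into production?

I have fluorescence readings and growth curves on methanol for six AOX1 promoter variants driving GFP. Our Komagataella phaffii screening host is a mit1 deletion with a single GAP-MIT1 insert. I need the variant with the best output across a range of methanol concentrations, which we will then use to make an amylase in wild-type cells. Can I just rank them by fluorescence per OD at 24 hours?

That ranking could pick the wrong variant, because your host is probably short of Mit1. One GAP-driven copy cannot match the methanol-induced gene, so both AOX1 expression and growth suffer, distorting both halves of your ratio.

Repeat the screen with MIT1 under its native promoter. A second GAP-driven copy can repair growth, but leaves the concentration response abnormal.

To judge whether your existing readings are usable, compare verified one- and two-copy hosts with the natively complemented deletion. Quantify MIT1, AOX1, DAS, and FLD1 RNA before methanol and hourly for four hours, relative to ACT1 and that control on glucose. Monitor growth and formaldehyde over several days. For formaldehyde, react supernatant 1:1 with Nash reagent for 30 minutes at 30°C, reading at 410 nm against 0.04–0.2 mM standards. Low later transcripts and slow clearance point to a host limitation.

In the native-promoter host, check transcripts after two to three hours at 0, 0.01, 0.1, and 1% methanol, expecting endogenous AOX1 to peak near 0.1%. Then rank your variants across those concentrations.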